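An identifier that is unique in one setting may be shared in the next. I have been reading about two examples.

Purchased mice can already carry Staphylococcus aureus that matches an experimental strain at all seven genes used for routine typing. The residents are scored as the newcomer, so failed colonisation can look successful.

In cultured retina, a stain for nerve fibres also colours some support cells. More of these crawl out after a loss of blood supply, and their area gets added to the apparent nerve regrowth.

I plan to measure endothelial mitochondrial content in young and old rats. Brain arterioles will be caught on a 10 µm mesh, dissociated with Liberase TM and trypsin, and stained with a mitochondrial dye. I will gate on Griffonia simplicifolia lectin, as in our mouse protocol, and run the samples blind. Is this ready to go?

My gate rests on one imported marker, so any other cells that bind it will lend their properties to my target. Muscle cells could be my resident bacteria or stray glia, and I would report their mitochondria as endothelial.

It could be worse than dilution. In these rat digests the lectin can label smooth muscle while missing endothelium, for unknown reasons. Results are mixed between labs, so I'll first co-stain an aliquot from each age with lectin-FITC and anti-CD31-PE. Two separate populations would rule out my gate. I'll then measure the dye in CD31-positive cells, excluding CD11b-positive myeloid cells in another channel.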